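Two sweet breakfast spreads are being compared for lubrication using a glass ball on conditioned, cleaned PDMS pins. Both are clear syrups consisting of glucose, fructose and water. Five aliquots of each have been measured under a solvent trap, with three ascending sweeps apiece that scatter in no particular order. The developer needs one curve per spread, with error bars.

Each reading equals true friction plus aliquot variation, noise and any change caused by earlier sliding. In emulsions, that last term can arise when droplets merge into a fat film, which favours using only first sweeps. These syrups contain no fat and show no drift, so the term vanishes. All three sweeps estimate the same quantity, and averaging reduces noise. At each speed, calculate m = (μ₁ + μ₂ + μ₃)/3 for every aliquot, then report the mean and standard deviation of the five values of m.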